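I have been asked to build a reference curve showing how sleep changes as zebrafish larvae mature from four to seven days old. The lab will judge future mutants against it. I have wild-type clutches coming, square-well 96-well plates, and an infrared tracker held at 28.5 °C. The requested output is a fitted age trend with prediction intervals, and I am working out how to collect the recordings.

A rushed curve could mistake declining conditions in the wells for maturation. If I leave them open and replenish them daily, each older larva will also have endured more rounds of rising salt, sudden dilution, and disturbance. My fit could not separate those from age.

I will therefore close the wells with optical adhesive film made for qPCR. My instinct says the fish need open air, but experience indicates that they tolerate sealing over this window and stay active longer. That advantage has no measured size, and salinity is only the suspected cause.

On the fourth evening I will fill to rim height, dry the top, and work the film across, pressing around each well. After validating thresholds in light and dark, I will leave everything shut. Bubbles can spoil tracking, so any well with one at either end of the run stays out of the fit, as does any leak. I need surplus larvae for that.

If daytime activity still sags, I will examine health, temperature, and adhesion, then compare sealed and refilled siblings. Going beyond day 7 would need its own pilot.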